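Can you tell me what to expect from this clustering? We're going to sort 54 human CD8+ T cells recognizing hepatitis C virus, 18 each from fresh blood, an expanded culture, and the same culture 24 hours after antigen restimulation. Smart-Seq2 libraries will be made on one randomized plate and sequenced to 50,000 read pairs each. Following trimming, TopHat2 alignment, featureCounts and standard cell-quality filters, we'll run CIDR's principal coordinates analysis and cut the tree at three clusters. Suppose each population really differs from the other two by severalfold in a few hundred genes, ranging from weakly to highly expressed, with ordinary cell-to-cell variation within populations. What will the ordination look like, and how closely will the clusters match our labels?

Let's walk the cells from tube to plot. To find virus-specific cells, we will presumably stain with peptide-MHC multimers, which also engage the T cell receptor and can trigger transcription. Restimulated cells also lower their surface receptor, so our gate may miss the strongest responders. To merge the groups, though, these effects would have to erase differences across hundreds of genes. Brief, cold staining and sorting should affect mainly a small set of early-response genes, and do so in all three groups.

Next come lysis, reverse transcription and PCR. Resting blood T cells contain little RNA, so losses to plastic and incomplete capture hurt them more than activated cells. They will probably show more zeros and fail quality filters more often. That may cost us a few cells and let detected gene number contribute to an axis, but it largely follows the real biological difference. Randomizing one plate keeps position and reagent batch from tracking our labels.

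Then we sample only 50,000 read pairs. If roughly half are assigned to genes, a transcript at 100 per million gets two or three counts, and one at 1,000 per million gets about 25. We will lose many weak markers, but our differences extend to moderate and high expression. Distances pool evidence over all those genes, so sampling noise largely averages out, and CIDR's imputation softens the dropouts. Depth would become decisive if the differences lay almost entirely in rare transcripts, which isn't our case.

We should see three distinct clouds on the first two principal coordinates, with the fresh cells perhaps more diffuse. Cutting at three should reproduce our labels closely, with perfect agreement plausible and at most a few misplaced cells, probably poor libraries or weak responders. As a rough estimate, we can expect an adjusted Rand index of 0.85 to 1.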